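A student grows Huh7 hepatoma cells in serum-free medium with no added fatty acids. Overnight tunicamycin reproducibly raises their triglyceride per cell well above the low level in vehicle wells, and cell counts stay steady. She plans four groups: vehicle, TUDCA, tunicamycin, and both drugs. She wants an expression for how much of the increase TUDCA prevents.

Let B be the triglyceride in vehicle wells. Tunicamycin adds an amount D, so stressed wells read T = B + D. If TUDCA prevents a fraction q of that addition, wells with both drugs read C = B + (1 − q)D. Subtraction gives T − C = qD, and hence q = (T − C)/(T − B).

This estimate is useful when B is the right baseline and D stands well clear of the noise. In cultures heavily loaded with palmitate, the supplied fat creates a large signal of its own and can obscure chaperone rescue altogether. Those cultures need several loads, each with its own fat-only baseline. Here the medium supplies no fatty acids, vehicle is already the matched baseline, and the stressor produces a clear increase. The four planned groups are sufficient.

She should calculate q within each independent experiment and report its mean and uncertainty. The TUDCA-only group will show whether the baseline itself shifts. A positive q, together with lower early CHOP and spliced XBP1, supports a role for ER stress, although TUDCA is not perfectly specific.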